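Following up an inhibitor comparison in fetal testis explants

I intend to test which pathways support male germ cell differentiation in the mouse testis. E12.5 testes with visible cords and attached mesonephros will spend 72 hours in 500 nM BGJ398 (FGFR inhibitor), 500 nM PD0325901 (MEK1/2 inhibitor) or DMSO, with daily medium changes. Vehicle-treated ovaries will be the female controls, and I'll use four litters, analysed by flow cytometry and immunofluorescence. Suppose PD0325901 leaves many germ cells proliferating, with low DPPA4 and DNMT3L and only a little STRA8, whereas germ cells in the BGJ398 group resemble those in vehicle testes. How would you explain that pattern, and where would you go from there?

A germ cell in an E12.5 testis is still dividing, but it is already enclosed by Sertoli cells and has been receiving male cues. The inhibitors should reach it within hours and are replenished daily. Over 72 hours it would normally enter mitotic arrest and raise DPPA4 and DNMT3L, so the treatment spans the relevant transition.

Its surroundings receive the drug too, raising the possibility that supporting cells turn ovarian and the germ cell merely follows. That would require widespread loss of Sertoli identity, which is unlikely once cords have formed and SOX9 is established, as the most sensitive period is about a day earlier. A feminized germ cell should also enter meiosis like those in the control ovaries. Continued proliferation with little STRA8 fits stalled male differentiation much better. Staining for SOX9, AMH and FOXL2 would readily confirm this.

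The cell might also escape BGJ398 through inadequate exposure. However, 500 nM is far above the drug's low-nanomolar potency against FGFR1–3, and the tissue is small, so wholesale failure is unlikely. Reduced Sertoli proliferation would be a useful sign of activity. The more relevant limit is timing, since any FGF signal received before dissection cannot be withdrawn.

The likeliest explanation is that MEK1/2 signalling is needed after E12.5 for timely mitotic arrest and male germ cell differentiation, while continued FGFR signalling is largely dispensable for these readouts. Other receptors probably sustain ERK activity, either in germ cells or in the somatic cells that instruct them. The next step is to map phospho-ERK by cell type a few hours after each drug, expecting PD0325901 to remove a signal that BGJ398 spares. NANOS2, OCT4 and SYCP3 would define the stalled state, washout or longer culture would distinguish delay from a lasting block, and cell-specific ERK deletion would establish where the requirement lies.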